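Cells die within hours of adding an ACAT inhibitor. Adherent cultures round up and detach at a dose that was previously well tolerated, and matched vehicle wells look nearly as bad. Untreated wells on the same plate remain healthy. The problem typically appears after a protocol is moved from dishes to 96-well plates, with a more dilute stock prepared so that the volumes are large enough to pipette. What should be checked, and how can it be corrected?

Check the final solvent concentration first. Sick vehicle wells beside healthy untreated wells point to solvent toxicity, and a more dilute stock delivers more solvent per dose. Just 2 µL of DMSO in 100 µL is 2%.

Return to the concentrated stock and make the intermediate dilution in warm medium. For example, dilute 10 mM stock 1:500, then add 100 µL to 100 µL in the well, giving 10 µM drug and 0.1% DMSO. Prepare it fresh, check for precipitate, and treat the vehicle identically. Premixing also prevents neat solvent from sinking onto the cells.

A solvent-only series from 0.05% to 2%, plus the current concentration, should confirm the cause within a day. If cells die even at 0.1%, replace the solvent and remake the stock.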